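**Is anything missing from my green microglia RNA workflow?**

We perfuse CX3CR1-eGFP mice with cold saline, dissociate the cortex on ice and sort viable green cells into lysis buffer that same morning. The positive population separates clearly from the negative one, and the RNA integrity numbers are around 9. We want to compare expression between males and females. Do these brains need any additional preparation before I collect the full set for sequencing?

A clean green population like yours arises because living cells hold soluble eGFP inside intact membranes as they pass the sorter's laser. The RNA is good because the cells stay cold and unfixed and are lysed promptly.

Extra preparation becomes necessary when you must find those cells in frozen, solvent-dehydrated sections for laser capture. There, untreated tissue generally gives a feeble signal, and aldehydes preserve it at the RNA's expense. Perfusing with sucrose and leaving the unfixed brain in sucrose overnight gets around both problems for a bright reporter.

Your cells are sorted alive on the day of dissection. They never encounter freezing, ethanol or xylene before detection, so carry on as you are. An overnight soak would only jeopardize their viability.

Keep dissociation cold and quick, gate on live single eGFP-positive cells against a reporter-negative control, and freeze the lysates promptly. Include both sexes on each sorting day and in each library batch. Check macrophage and monocyte markers in the results, since CX3CR1 is also expressed outside microglia.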